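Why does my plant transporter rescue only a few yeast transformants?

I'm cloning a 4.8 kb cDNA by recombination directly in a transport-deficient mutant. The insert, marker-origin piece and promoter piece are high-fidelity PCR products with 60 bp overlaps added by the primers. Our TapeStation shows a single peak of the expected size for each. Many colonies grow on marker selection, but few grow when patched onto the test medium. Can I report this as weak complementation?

Reporting weak complementation could blame the protein for colonies that never received its gene. Selection demands only a marker and an origin, and yeast can circularize those without your insert, probably by end joining. That becomes a concern with amplicons beyond 3–4 kb, which sometimes lack complete terminal overlaps. An absent overlap is just over 1% of your insert, well within the TapeStation's sizing error.

Start by testing the DNA left in your tubes. Get primers about 20 bases long that match the first and last bases of each intended product, tails included. Re-amplify a dilution of each purified piece with them. Leave the cloning primers out, as they would regenerate the overlaps and give false reassurance. Set up a template-free control too, plus a correctly assembled plasmid if you can recover and verify one from a rescued colony.

When the plasmid gives a band and a piece does not, that piece probably has defective ends. When both fail, sort out the reaction before concluding anything. Even a good band only establishes that part of the preparation is intact.

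The most useful response to a failure is a different polymerase. Go back to the original cDNA template, try PrimeSTAR GXL, and repeat the check. A modest loss of accuracy is acceptable if it gives you an insert that can recombine. Transform again with about 50 fmol of each piece that passes.

Next, count correct assemblies as a fraction of colonies screened, using PCR across every junction and including colonies that fail on the test medium. If both insert junctions keep disappearing, the insert is still the piece to fix. Judge complementation only with sequenced plasmids.

This explanation comes from limited, indirect evidence on another construct, so let your own end tests and junction results decide whether it applies.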